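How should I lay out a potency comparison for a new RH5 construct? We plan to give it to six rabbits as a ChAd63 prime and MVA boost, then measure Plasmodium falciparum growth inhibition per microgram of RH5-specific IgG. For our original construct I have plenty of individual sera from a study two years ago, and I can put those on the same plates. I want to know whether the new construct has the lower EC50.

Your two constructs would be represented by rabbits immunized two years apart, so any difference between studies would be counted as a difference between constructs. With a vectored malaria vaccine, cohorts on the same regimen can differ two- to threefold in potency per microgram, and re-analyzing the older sera leaves the gap in place. There is too little evidence to say how often this happens or how large it can get. You could invent an improvement or conceal one.

The essential change is to immunize a new group with the original construct, on its original regimen, alongside the new construct.

1. Set the group size from the animal-to-animal spread of log EC50 and the smallest improvement you care about. Six may or may not be enough.
2. Randomize one batch of rabbits among the two constructs and a negative control. Bleed all of them the same number of days after the boost.
3. Purify each rabbit's IgG. Quantify the specific portion by ELISA on a single tag-free RH5 protein, calibrated to mass with affinity-purified anti-RH5 IgG.
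4. Run all growth titrations together, spreading the groups evenly over the plates.
5. Multiply each IgG concentration by the rabbit's specific-to-total ratio and interpolate its EC50. Give a lower bound where inhibition stays under 50%.
6. Put the old sera through both assays individually, as their own group. If they depart from their original values, examine the assays and storage. Agreement suggests stable measurement but doesn't qualify them as comparators. Setting them against the fresh original-construct group tests for a shift in your hands, though small groups can miss one.

Decide between the constructs using only the rabbits immunized together. Report their EC50 ratio with its confidence interval, along with how much specific IgG each construct induces.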